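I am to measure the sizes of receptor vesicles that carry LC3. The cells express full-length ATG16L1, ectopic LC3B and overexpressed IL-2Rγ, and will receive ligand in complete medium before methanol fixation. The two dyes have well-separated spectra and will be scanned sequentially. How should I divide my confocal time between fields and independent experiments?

Bleed-through is the obvious worry, but separated dyes scanned in turn largely dispose of it.

More interesting is that I am relying on one frozen moment to catch something in transit. When a stage is left almost as soon as it is entered, hardly anything is found there, however heavy the traffic. That is probably why internalised IL-10RB barely overlaps with LC3 after IL-10 alone. It needs bafilomycin A1 pretreatment, which reveals the overlap and its dependence on the ATG16L1 WD40 domain, even though the drug blocks some other WD40-dependent processes.

For that to spoil my job, double-positive vesicles would have to be too scarce to find. My receptor, however, is overexpressed IL-2Rγ, which visibly overlaps with LC3 without any drug.

So I will stimulate with ligand alone, fix in methanol at −20°C for five minutes, and spread my time over at least three independent experiments. I will summarise vesicle sizes by cell, then by experiment, and treat experiments as the replicates.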